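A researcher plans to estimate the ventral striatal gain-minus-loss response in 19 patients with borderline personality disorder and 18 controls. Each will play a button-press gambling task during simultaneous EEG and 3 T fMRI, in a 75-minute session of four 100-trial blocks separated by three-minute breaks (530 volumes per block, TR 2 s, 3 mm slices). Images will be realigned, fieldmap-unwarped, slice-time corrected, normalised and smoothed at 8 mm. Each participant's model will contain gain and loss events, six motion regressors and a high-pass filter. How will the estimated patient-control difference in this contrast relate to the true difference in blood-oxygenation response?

The estimate should track the true patient-control difference, with sampling error but no substantial systematic distortion.

Each participant contributes 400 trials, giving roughly 200 of each outcome if gains and losses are balanced, so individual contrasts should be reasonably well estimated. Subtracting losses from gains removes what the two have in common, including the button press. Fieldmap unwarping corrects much of the geometric distortion near the ventral striatum, and the high-pass filter removes slow drift. Smoothing at 8 mm blunts the peak of a small structure, but it does so similarly in both groups.

Abrupt head movements are likely in a session this long, and six motion regressors will not fully remove the resulting spikes. Patients may also move more. To bias this comparison, however, the artefacts would have to follow gains differently from losses, and do so differently in the two groups, or else corrupt a large share of the data. A button-press task gives little reason to expect either. Even several dozen bad volumes would be only a few percent of the 2,120 collected per person, and they would fall across both outcomes. Their main effect would be slightly noisier individual estimates.

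Precision will depend chiefly on variation between people. With 19 patients and 18 controls, the 95% confidence interval will extend roughly two-thirds of a between-person standard deviation either side of the estimate, so a large difference should be detectable, while a modest one could be missed.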